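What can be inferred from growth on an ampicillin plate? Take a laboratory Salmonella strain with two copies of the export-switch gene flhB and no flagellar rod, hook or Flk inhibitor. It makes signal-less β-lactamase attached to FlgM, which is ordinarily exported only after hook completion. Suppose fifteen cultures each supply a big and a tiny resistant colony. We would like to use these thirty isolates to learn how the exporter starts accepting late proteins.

A cell grows when enough β-lactamase reaches its periplasm. Call delivery through the flagellar exporter F, delivery by other routes B, and the amount needed T. Growth then means only that F + B ≥ T.

Reading every colony as a switch mutant assumes that mutation can raise F alone. Yet this Salmonella selection also gives secY mutants, which can be around half of isolates chosen by size. They survive on B, in all likelihood through the general Sec pathway.

One observation cannot separate two terms, so we must set one to zero. Deleting the pore gene fliP makes F = 0. Make that deletion in each isolate and repeat the ampicillin test.

Continued growth means B ≥ T, so the isolate is set aside. Lost growth means B < T, so the original needed flagellar export.

The second group includes fliP, fliQ and fliR mutants, which in this strain require the hook-length ruler FliK although no hook exists. Therefore map and sequence that group across fliE–fliR as well as flhBAE.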